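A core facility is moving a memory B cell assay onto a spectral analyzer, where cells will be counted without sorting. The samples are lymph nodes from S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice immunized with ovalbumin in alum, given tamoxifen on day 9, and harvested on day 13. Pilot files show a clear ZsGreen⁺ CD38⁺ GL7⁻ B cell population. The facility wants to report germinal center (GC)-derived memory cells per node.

Consider how a cell turns green. S1pr2-CreERT2 acts in GC cells and in activated B cells that become memory directly, so:

Green memory = GC-derived memory + GC-independent memory.

The last term can be half the total, on any instrument. Later tamoxifen does not remove it, because both routes keep running. Counting only switched cells misses about half the GC-derived term, while antigen bait can favor the other.

The routes do differ in proliferation. A stable protein whose synthesis has stopped retains 1/2ⁿ of its signal after n divisions, so four divisions leave one-sixteenth.

Therefore, cross in Vav-tTA and Col1a1-tetO-H2B-mCherry. Stop synthesis on day 6 with 2 mg intraperitoneal doxycycline, followed by six days of 1 g/L in 5% sucrose water. In each mouse, place a boundary between bright follicular cells and dim GC cells. Then:

GC-derived count ≈ green memory count × mCherry-low fraction.

This is approximate because cells can also divide outside GCs. Findings differ between laboratories, so verify that dim memory cells express more CD80 and PD-L2 and that bright ones are nearly all unswitched.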